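We grow crystals to learn the structure of a compound we've made. But give it weeks in ethanol and water, and occasionally a trifluoromethyl group, normally very stable, becomes a carboxylic acid. The crystal then holds something else.

Or take mouse blood awaiting analysis. Two hours on ice can turn most of its plasma arginine into ornithine, probably through the enzyme arginase. The mechanisms differ, but neither sample stops reacting while we wait.

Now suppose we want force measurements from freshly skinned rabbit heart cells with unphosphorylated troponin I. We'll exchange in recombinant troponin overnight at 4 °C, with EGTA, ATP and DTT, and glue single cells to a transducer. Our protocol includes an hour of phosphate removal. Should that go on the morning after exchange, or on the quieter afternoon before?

Look at where the waiting falls. Troponin is our arginine, and any kinases left in the cells have all night to work on it. In rat trabeculae, exchange can leave about 0.9 phosphates per troponin I, probably for that reason. In rabbit cells we can only suspect it, but afternoon treatment could be undone, making our baseline calcium sensitivity too low.

We can hurry blood to a centrifuge, whereas exchange needs its hours. So choose the morning. Remove ATP and EGTA, supply 1 mM MnCl₂, and use 3,000 units/mL lambda phosphatase for an hour at room temperature. Compare Phos-tag blots before and after, aiming below 0.1, and measure as soon as the cells are washed back into relaxing solution.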